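A pharmacologist would expect an injected, poorly absorbed antibiotic to leave gut bacteria alone. In rats, however, repeated vancomycin injections lower microbiome-related metabolites much as oral doses do, possibly through delivery in bile. Subtracting the injected group can understate microbial effects.

Likewise, worms cannot metabolize L-glucose, which makes it an attractive osmotic control, yet it can provoke the same response as ordinary glucose. Each comparator reproduces part of the effect, which then disappears in the subtraction.

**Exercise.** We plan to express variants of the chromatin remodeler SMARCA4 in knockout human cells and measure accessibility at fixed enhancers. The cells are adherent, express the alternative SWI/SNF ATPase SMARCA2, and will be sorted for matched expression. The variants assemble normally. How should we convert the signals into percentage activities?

**Solution.** Percentages need a zero, and any activity peculiar to that zero is deducted from every variant. Empty vector would correspond to the injection or L-glucose. Its hidden activity could come from SMARCA2 filling vacant complexes, making weak variants seem inactive.

This is only a suspicion, but it has a precedent. Knocking out the methyltransferase EZH2 raises its paralog EZH1, and either active or inactive EZH2 lowers it again. Unrescued cells thus appear to have a compensating background that rescued cells lack.

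Set zero with ATPase-dead SMARCA4, confirming that it expresses and assembles like wild type. Divide each variant's gain over dead by wild type's gain over dead, and multiply by 100. Blot SMARCA2 throughout, and score empty vector separately to learn whether the baselines differ.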